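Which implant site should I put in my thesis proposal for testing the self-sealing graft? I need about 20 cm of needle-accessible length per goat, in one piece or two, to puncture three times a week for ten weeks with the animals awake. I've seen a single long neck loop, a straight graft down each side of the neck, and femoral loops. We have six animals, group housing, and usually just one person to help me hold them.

I'd propose a single carotid-to-jugular neck loop, about 30 cm long, leaving 20 cm usable clear of the anastomoses and apex. One helper can hold a standing goat for it, and the other jugular stays free to drain the head.

- Bilateral straight grafts provide a paired control, but I'd avoid them. Even with ePTFE, both jugular outflows can narrow within about a month, risking facial congestion, brain edema and loss of the goat. This may not happen in every setting, so check with your vet, and pilot beyond four weeks if you need both sides.
- Femoral loops are the fallback if the neck is unusable, being dirtier and harder to needle awake.

Tunnel it shallowly, allow two weeks' healing unless early cannulation is your claim, and rotate the puncture sites. Scan the venous outflow weekly, and treat facial swelling or dullness as urgent, even with good graft flow. Choose hornless goats, skip collars, and train them to a feeding stand with a halter before surgery.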